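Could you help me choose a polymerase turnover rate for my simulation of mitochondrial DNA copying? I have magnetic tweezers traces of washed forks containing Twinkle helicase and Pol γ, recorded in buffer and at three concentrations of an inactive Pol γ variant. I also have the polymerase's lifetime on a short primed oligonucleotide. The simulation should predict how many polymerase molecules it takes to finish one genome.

Your oligonucleotide lifetime was measured without Twinkle, which may retain Pol γ, so keep it out of the simulation. Your variant might also stabilize Twinkle, lengthening runs and concealing displacement.

Repeat each concentration c with active enzyme. If both forms extend uninterrupted runs equally, suspect stabilization. If the variant gives shorter runs, suspect displacement. Model its run length as L ≈ v/(k₀(c) + k_ex·c), with speed v, displacement constant k_ex and a spontaneous stopping rate k₀ that can vary with concentration. Simulate displacement and refilling after dissociation as separate events, since refilling never shortens washed runs.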